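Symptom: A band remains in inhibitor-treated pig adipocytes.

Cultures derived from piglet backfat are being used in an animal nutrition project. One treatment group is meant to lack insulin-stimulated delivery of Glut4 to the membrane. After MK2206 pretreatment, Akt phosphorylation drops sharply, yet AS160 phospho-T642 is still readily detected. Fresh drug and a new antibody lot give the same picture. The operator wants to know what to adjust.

Likely explanation: The treatment may be working. Leftover T642 phosphorylation can coexist with a total loss of Glut4 delivery, and escalating until the lane clears can reject an effective dose. Findings are inconsistent across laboratories, so verify this in porcine cells as follows.

Test: Express near-endogenous amounts of HA-Glut4-GFP. Withdraw serum for two hours, then pretreat for 60 minutes with vehicle or a half-log MK2206 series spanning 0.01–10 µM. Give half the wells 1 nM insulin for 30 minutes. Stain without detergent and quantify background-subtracted HA/GFP, scoring about 50 cells per condition in each of at least three experiments.

Remedy: At every dose, subtract the unstimulated ratio from the stimulated ratio, then divide by the corresponding vehicle difference. Adopt the lowest concentration that meets a predefined limit, typically 5–10%, whatever band remains. Repeat if the project uses more insulin.

Verification: Cells also carrying MK2206-resistant Akt2-W80A must respond normally at that concentration. If they fail above 1 µM, suspect off-target activity or inhibition of the mutant, and seek a lower dose giving both block and rescue.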